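In newborn mice, Cre-dependent ablation with one thalamic driver also depletes cortical layer 6, even though that layer looks reporter-negative at the endpoint. The driver labels layer 6 faintly at birth, and the label is gone a week later. In the diphtheria toxin receptor cross, dosing at birth leaves about half the normal number of layer 6 marker-positive neurons by then. An endpoint reporter map therefore makes the lesion look more specific than it is. Map the reporter at the dosing age, and count even faintly labeled populations after ablation.

The likely reason for the loss is that layer 6 neurons express the receptor and are killed directly, although losing their thalamic connections could also kill them or suppress their marker. Recombination is permanent, and why the fluorescence disappears is unknown.

This holds for somatosensory cortex with Slc6a4-Cre (208Ito), crossed separately to R26-EYFP and R26-DTR, with Tbr1 marking layer 6 and one 40 ng intraperitoneal dose at birth. Check before relying on endpoint maps with other drivers, reporters, doses or ages. Layers 2/3 and 5 show no detectable loss, so a negative map is still right for them. Labeling does not guarantee a clear lesion, since the weakly labeled visual thalamus shrinks little, if at all.

Anyone attributing a phenotype to this kind of ablation in the developing brain needs the check in the first two steps.

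1. Image the reporter at both the dosing age and the endpoint.

2. Count every population labeled at either age, using fixed-width strips for cortex (850 μm is workable), and report 100 × ablated count / control count against toxin-treated Cre-negative animals.

3. If an unintended population is depleted, stain it for the receptor at the dosing age. To time the loss, stain for dying cells daily, using separate animals. In layers 5–6 of this cross, expect a variable, severalfold rise around days five and six that is largely gone by day seven. Even daily staining can miss a deficit, so rely on survivor counts.

4. Before assigning the phenotype of a mixed lesion, reproduce the intended lesion without the driver. Electroporating the receptor into the thalamus at embryonic day 11.5 and dosing at birth is workable. Transfection varies, so use it to confirm an effect's direction rather than its size.

5. Ablate the unintended population alone to see whether it produces the phenotype. For layer 6, bench experience suggests that cortical electroporation at the same age is workable. Confirm comparable depletion before trusting a negative result.

By default, treat every population labeled at dosing as a possible part of the lesion until your counts show it is intact.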